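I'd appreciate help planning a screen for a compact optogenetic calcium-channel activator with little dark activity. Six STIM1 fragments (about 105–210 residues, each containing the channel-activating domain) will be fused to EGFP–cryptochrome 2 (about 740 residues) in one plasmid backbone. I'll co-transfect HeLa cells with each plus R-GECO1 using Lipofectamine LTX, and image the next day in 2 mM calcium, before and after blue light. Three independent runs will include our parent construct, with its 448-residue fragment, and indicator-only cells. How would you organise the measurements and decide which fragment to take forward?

Imagine that your winner later proves leaky, although the parent responded and the indicator-only cells stayed quiet. The likeliest cause would be normalising each trace to its own baseline. R-GECO1 brightness depends on both expression and calcium, so setting every baseline to one hides dark activity. Severe leak would show up as a poor fold response, but moderate leak could pass. That is realistic when trimming STIM1 removes autoinhibitory sequence, and a calibration at the end of each recording deals with it.

Working further back, a good fragment could look leaky because you found the cells using EGFP, whose excitation activates cryptochrome 2 for minutes. This is easily avoided by keeping plates dark, focusing in the red channel and taking the EGFP image last.

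Could fragment size distort the ranking through expression? The candidates differ by only about 105 residues in fusions of at least 850, in the same backbone. Any effect of length on delivery should be small beside the variation between cells, and comparing cells of similar EGFP brightness covers differences in stability.

Your constructs and controls are therefore suitable. I would record a minute or two of red-only baseline, give identical blue pulses, and follow the rise and roughly 15 to 20 minutes of dark recovery. Give indicator-only cells the same pulses, since blue light can briefly brighten R-GECO1 independently of calcium. Finish with ionomycin in EGTA and then high calcium to obtain each cell's minimum and maximum, and express resting and stimulated signals within that range. Reject fragments whose calibrated dark signal sits clearly above indicator-only cells or climbs with expression. From the remainder, take forward the one with the largest reversible response at matched expression, ideally equalling or beating the parent, and use shorter length to break ties.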